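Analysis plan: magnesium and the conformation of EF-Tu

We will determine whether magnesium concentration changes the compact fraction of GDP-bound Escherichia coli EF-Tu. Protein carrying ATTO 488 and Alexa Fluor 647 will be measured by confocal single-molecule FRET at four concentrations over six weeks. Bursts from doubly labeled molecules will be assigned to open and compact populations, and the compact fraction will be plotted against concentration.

Primary estimates will come from protein labeled shortly before each session and never frozen. Thawing can unpredictably add a population at efficiency 0.9–1, even after flash-freezing in 25% glycerol, which could imitate a magnesium effect.

Every session and every thawed backup will first undergo an equilibrated GDP control at one fixed magnesium concentration. If its fraction above 0.9 exceeds the never-frozen reference by more than fresh replicates vary, we will relabel. We will not trim those bursts, which include real compact molecules. Because the artifact's frequency is unknown, passing will qualify only that aliquot.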